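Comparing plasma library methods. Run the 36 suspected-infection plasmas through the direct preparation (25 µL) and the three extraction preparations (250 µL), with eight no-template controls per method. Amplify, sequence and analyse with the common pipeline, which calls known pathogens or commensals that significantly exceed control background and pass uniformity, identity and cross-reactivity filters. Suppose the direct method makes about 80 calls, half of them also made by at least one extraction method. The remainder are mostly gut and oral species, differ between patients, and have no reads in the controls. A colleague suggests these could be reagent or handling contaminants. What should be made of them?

I would start with what touches the plasma. Enzymes, adapters, buffers, beads and plastics can all contribute DNA, and with only 25 µL of input a little could matter. But those sources also touch the eight controls, and they should give recurring species across patients, often water-associated organisms. Here the species differ between patients and have no control reads. Plasma could act as a carrier for traces that blanks lose on surfaces, but that too should reveal a shared set of species.

Handling could be more sporadic, and a droplet of saliva could add oral organisms. Yet to explain about 40 calls, such events would have to strike many patient libraries while sparing every control, and supply gut organisms as well, with little of the usual skin flora. I could believe that for a few calls, but hardly for most. Anything introduced by the needle or collection tube would be in the plasma used for all four methods.

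What gives me more pause is that extraction starts with ten times the volume and still misses them. However, binding, washing and elution also discard DNA, especially very short fragments, and microbial cell-free DNA is typically short and damaged. Depending on the library chemistry, single-stranded or nicked molecules can be lost too. These losses can plausibly outweigh a tenfold input advantage, while extraction reagents add background that raises the calling threshold. Failure to appear after extraction is therefore weak evidence against a call.

I would read most of these as real microbial DNA in the plasma, recovered better by the direct method and plausibly originating from each patient's gut and mouth. That does not establish that they are causing infection. I would look for subthreshold reads of the same species in the matched extraction libraries and for short fragment lengths, and repeat a fresh aliquot for any call that would affect a clinical conclusion.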